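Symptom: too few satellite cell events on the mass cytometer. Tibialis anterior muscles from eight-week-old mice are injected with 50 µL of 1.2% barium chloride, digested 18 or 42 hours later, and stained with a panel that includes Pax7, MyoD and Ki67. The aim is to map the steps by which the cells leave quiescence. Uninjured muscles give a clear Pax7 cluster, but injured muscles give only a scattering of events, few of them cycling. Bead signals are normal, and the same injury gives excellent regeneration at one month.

The telling detail is a 50 µL injection paired with harvests inside two days. Barium chloride kills satellite cells along with fibres. Even 10 µL removes about half by 18 hours, while 50 µL kills far more and delays division in the survivors. Pooling more muscles would restore the event count but leave the delay. Proliferation catches up by about day four, so good regeneration cannot vouch for early samples.

Remedy:

1. Reduce the injection to 10 µL of 1.2% barium chloride in every injured group. This change matters most.
2. Under anaesthesia with analgesia, use a microsyringe and 30-gauge needle. Inject along the muscle's long axis over about ten seconds while withdrawing, and pause before exiting. This technique is conventional and has not been optimised.
3. Pilot at 18 and 48 hours with uninjured mice alongside. Divide absolute satellite cell counts per injured muscle by counts per uninjured muscle to obtain the remaining fraction.
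4. Divide the cells you need by a conservative yield to obtain muscles per sample. Start from about 1,800 sortable cells per muscle, then allow for losses in your instrument.
5. Stain sections for Pax7 to distinguish cell loss from poor extraction. Expect a third to a half to remain at 18 hours, and review delivery if far fewer do.
6. Inspect several levels for uninjured patches, whose cells dilute the activated population. Correct needle placement before adding volume.
7. Report counts with percentages, since the map describes only survivors. Expect about a fifth to be Ki67-positive in the first two days, which indicates cycling rather than completed division.

Changing the injury will not solve this, because cardiotoxin has the same volume effect and severe freezing removes nearly all satellite cells. These benchmarks rest on limited evidence in young mice, and 10 µL is not a proven optimum, so rely on your pilot for final numbers.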